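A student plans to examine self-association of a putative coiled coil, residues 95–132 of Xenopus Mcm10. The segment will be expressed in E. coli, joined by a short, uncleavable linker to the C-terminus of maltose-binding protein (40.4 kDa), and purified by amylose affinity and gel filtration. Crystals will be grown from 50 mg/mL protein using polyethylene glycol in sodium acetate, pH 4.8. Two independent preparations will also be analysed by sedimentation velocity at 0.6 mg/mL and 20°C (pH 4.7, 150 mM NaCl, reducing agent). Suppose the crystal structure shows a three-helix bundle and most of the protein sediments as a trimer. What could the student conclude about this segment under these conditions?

Sedimentation velocity responds to the mass and shape of the whole particle, and about nine tenths of this fusion is maltose-binding protein (MBP). A trimer of roughly 135 kDa is readily distinguished from a 45 kDa monomer, but sedimentation alone does not identify which part holds it together.

The main alternative is that MBP associates at pH 4.7, near its isoelectric point. To explain the result, it would have to drive most of the protein into a discrete trimer at only about 13 µM in 150 mM salt. MBP is normally monomeric and remains folded at this pH, with acid unfolding requiring considerably harsher conditions. If the Mcm10 segment did not associate, the expected result would be monomer, perhaps with some heterogeneous aggregate, and there would be no reason for a three-helix bundle to appear in the electron density. MBP alone in the same buffer would be an easy confirmation, but a tag-driven trimer is unlikely.

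Crystallisation at around millimolar concentration could also favour a helix arrangement that is rare in solution. Here, however, the same subunit number dominates without a lattice or polyethylene glycol, at nearly the same pH and about eightyfold below the crystallisation stock concentration. The reducing agent also argues against disulfide-linked assemblies. Each method therefore covers the other's main weakness: the crystal locates the interface, and sedimentation shows that trimers exist in solution.

The student can reasonably conclude that residues 95–132 self-associate as a three-stranded coiled coil, sufficient to trimerise the fusion at pH 4.7–4.8 and the concentrations tested. The state at neutral pH or in full-length Mcm10 remains a separate question, since protonation of acidic side chains and neighbouring domains can alter coiled-coil assembly.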